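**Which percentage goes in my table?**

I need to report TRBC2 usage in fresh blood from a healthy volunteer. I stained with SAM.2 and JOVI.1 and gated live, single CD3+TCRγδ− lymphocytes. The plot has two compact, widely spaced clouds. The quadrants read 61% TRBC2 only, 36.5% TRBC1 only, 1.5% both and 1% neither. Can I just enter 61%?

Adjusting that figure upward simply because you used SAM.2 would put an error into a sound measurement. Enter 61% as TRBC2 single-positive cells among all αβ T cells.

Undercounting arises when a weak TRBC2 stain lets dim cells merge with the negatives. Those cells also lack TRBC1, so they accumulate in the double-negative quadrant. Yours holds just 1%, which leaves no room for a substantial missed population. Your clouds are well separated, and 1.5% double positives is ordinary.

You can confirm this with the numbers you already have. The TRBC1-negative fraction is 61% + 1% = 62%, within a point of the direct count. There is no reason to replace the antibody or switch to an inferred value.

List the double positives and double negatives alongside your result, and name the clones and parent gate in the legend. The same antibody can perform differently from one laboratory or donor to another, so look at the separation and the double-negative quadrant again whenever you run someone new.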